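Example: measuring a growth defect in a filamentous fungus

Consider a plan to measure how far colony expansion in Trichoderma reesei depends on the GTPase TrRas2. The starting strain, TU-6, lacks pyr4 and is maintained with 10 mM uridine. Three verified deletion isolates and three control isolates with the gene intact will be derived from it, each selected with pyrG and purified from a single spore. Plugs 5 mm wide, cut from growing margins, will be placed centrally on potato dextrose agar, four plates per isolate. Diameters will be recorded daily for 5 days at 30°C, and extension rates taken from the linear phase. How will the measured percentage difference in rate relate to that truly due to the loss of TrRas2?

The measured percentage should match the true effect of losing TrRas2 under these conditions, within ordinary experimental scatter.

The parent's uridine requirement might seem a complication, since potato dextrose agar may supply too little. It would matter if untransformed TU-6 were the control, but both groups carry pyrG and can make their own pyrimidines. Three purified isolates per group guard against the quirks of any one transformant. Taking slopes from the linear phase removes the effects of plug width and any initial lag.

We therefore average the four plates for each isolate, treat the isolates as replicates, and report the reduction as 100 × (1 − mean deletion rate/mean control rate).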